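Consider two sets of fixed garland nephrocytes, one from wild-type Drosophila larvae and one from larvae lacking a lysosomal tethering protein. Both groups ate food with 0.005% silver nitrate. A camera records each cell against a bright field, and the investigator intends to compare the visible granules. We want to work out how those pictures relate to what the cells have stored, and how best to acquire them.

A granule is visible because it removes light. Its contrast is C = (B − G)/B, where B is background brightness and G is granule brightness.

A yellowish silver inclusion transmits most visible light, so G approaches B and C is small. An empty region also gives C near zero. Direct photography can therefore make loaded and empty cells look alike.

UV turns the inclusions permanently brown, probably by reducing silver compounds to metal. Thus C depends on both stored silver and previous illumination. Comparing storage requires equal illumination, and comparing it sensitively requires enough to finish the darkening.

The procedure follows. Expose a spare wild type to mercury-lamp light through the DAPI cube for cumulative times of 5, 10, 20 and 40 seconds, and adopt the shortest time after which nothing changes. Expect roughly 10 seconds. Locate every cluster in brightfield, apply that dose with unchanged optics and no overlap, then take brightfield focus stacks at fixed settings. Identically treated silver-free cells should lack brown granules.

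Nothing here establishes that C is proportional to silver, so the comparison remains qualitative.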